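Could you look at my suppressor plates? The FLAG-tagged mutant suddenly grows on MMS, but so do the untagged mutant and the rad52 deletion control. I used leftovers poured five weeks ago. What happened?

The MMS has almost certainly decayed. It hydrolyses in agar, so five-week-old plates will have little activity left. A rad52 deletion should be extremely sensitive, and its growth means these plates can't tell you anything about suppression or the FLAG tag.

For the repeat:

- Cool YPD agar to about 55°C, add MMS in the fume hood, mix well and pour. Use the plates within a day or two.
- Include your usual dose and one on either side. If you need a starting range, try 0.005, 0.01 and 0.02% (v/v), plus a drug-free plate.
- Spot wild type, rad52, both mutants and any candidate suppressors together, adding tagged wild type if you have it. Take cells from stocks or drug-free plates.
- Start at an OD600 of about 0.5, spot 3 to 5 µl of tenfold dilutions, and photograph after two and three days at 30°C.

At 0.01 to 0.02%, rad52 should barely grow while wild type still does. If rad52 grows well on fresh plates, try a new bottle of MMS, then verify the strain. If the controls behave and only the tagged mutant grows, confirm that it still carries the mutation and test independent tagged isolates.

Any suppressors you picked from the old batch will need retesting too.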